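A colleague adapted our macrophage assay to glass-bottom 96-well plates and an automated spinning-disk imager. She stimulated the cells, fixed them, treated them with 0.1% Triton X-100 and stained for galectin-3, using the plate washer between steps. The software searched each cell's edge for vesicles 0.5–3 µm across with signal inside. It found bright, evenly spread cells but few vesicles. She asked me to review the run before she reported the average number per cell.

Replace the Triton step with 0.0015% SDS plus 0.0006% Triton X-100 in PBS, applied for 8 minutes at room temperature. For a fresh plate, combine 150 µL of 0.1% SDS, 60 µL of 0.1% Triton and 9.79 mL of PBS. Follow with one gentle PBS wash, pipetted by hand down the well wall, and leave detergent out of every later solution.

Her healthy-looking monolayer says little about the vesicles, which stay fragile after fixation. They can come off at just 0.01% SDS plus 0.004% Triton while the cells remain, and she used 25 times that much Triton. The washer's jets may have removed more.

Even the mild procedure can cost about half the vesicles, so she should report her new average as a lower bound. The imager can revisit fields in transmitted light, letting her estimate retention as vesicles per cell after staining divided by vesicles per cell just after fixation. Because the recipe rests on one cell line and one marker, she should also confirm that internal signal exceeds that in no-detergent and isotype wells.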